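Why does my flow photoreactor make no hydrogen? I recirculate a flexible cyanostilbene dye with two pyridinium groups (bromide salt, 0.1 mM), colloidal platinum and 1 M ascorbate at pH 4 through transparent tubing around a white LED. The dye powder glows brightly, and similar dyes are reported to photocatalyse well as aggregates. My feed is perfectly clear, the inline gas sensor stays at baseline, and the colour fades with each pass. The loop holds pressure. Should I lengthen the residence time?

**Best answer:** Your dye is probably dissolved, so longer exposure will just bleach more of it. These molecules waste their excitation through internal motion until packing restrains them. Molar ascorbate looks salty enough to force assembly, but it can actually solubilise cationic dyes, and bromide is a poor aggregator. You need a charge-diffuse anion that pairs with the headgroups.

Titrate sodium iodide into samples of your real feed, measure fluorescence quantum yield, and confirm particles under a microscope. Work where the emission has risen and levelled off. About 25 mM, or 25 mL of 1 M stock per litre of final feed, is a starting guess borrowed from one dye family. Platinum can still evolve hydrogen at that level.

Add the salt quickly to the stirred reservoir at room temperature. Don't heat and slowly cool it, since annealed crystals can be around ten times less active. Purge with nitrogen, watch for settling in the tubing, and compare with a feed given water instead of salt. Afterwards, filter some suspension and test both fractions. The activity should stay with the solid.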